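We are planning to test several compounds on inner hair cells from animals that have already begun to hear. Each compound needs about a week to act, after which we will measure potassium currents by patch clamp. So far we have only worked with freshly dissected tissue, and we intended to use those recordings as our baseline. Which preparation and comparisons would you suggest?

Use apical explants from gerbils aged 18–24 days, whose inner hair cells can be patched for at least eight days. A fresh baseline alone would mislead you, because culture changes the currents. At millimolar calcium, fast BK is gone by approximately day 5, and immature I_K1 grows to around 100 pA by day 8.

1. Maintain explants on collagen at 37 °C in DMEM/F12 with 10 mM HEPES, 2% or 7% serum and ampicillin.
2. Reduce free calcium to about 40 µM with roughly 2.2 mM HEDTA, confirming it in your medium. This matters most, because the larger resting transducer current helps preserve BK.
3. Run vehicle cultures for the same duration, alongside acute recordings.
4. Read BK near −25 mV, 0.7–1 ms after leaving −84 mV. Identify I_K1 by hyperpolarising from −64 mV.
5. Consider indirect effects, since compounds that block transduction can promote regression and those that depolarise cells can delay it.

These figures come from small samples, so pilot the time course with untreated explants first.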